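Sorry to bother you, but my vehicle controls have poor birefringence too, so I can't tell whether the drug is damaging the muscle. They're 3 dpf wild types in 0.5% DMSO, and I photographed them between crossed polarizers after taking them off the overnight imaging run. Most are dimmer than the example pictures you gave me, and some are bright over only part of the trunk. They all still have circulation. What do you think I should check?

Check how the larvae are lying first. Muscle is brightest when the body is at 45° to the polarizer axes and goes nearly dark when aligned with either, so a tilted or curved fish can look dim or patchy. At 0.5%, DMSO is unlikely to be responsible.

Anesthetize one patchy control, lay it flat on its side with its eyes superimposed, and slowly rotate the dish between the polarizers. If the whole trunk lights up at one angle, or the dark regions brighten as you turn it, the problem is positioning. If particular somites stay dark at every angle, they may really be damaged.

If that doesn't solve it, check these in order:

1. The optics may be reducing contrast. Cross the polarizers until the background is as black as possible, and use glass, since plastic dishes and lids are birefringent. Set the exposure manually on a healthy larva, as the example pictures may have used different settings.
2. The overnight run may have harmed them. Warming, strong illumination, drying, tight agarose or prolonged tricaine can affect muscle while circulation continues. Compare them with siblings that stayed in the incubator, or any healthy larvae of the same age. If only the imaged fish look poor, measure the chamber temperature and reduce the light and anesthetic next time.
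3. They may be developmentally delayed. A cool night on the microscope leaves smaller larvae with less muscle and an evenly weaker signal. Compare body lengths and look again after a day at 28.5°C.

Once the controls look evenly bright, rephotograph both groups in one session at identical settings, rotating each fish to its brightest position, and measure mean trunk intensity in Fiji. You may well be able to rescue this experiment. If the controls really are damaged, repeat the treatment in the incubator with untreated, vehicle and drug groups of about 15 larvae each. And it's no bother, you were right to question the controls.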